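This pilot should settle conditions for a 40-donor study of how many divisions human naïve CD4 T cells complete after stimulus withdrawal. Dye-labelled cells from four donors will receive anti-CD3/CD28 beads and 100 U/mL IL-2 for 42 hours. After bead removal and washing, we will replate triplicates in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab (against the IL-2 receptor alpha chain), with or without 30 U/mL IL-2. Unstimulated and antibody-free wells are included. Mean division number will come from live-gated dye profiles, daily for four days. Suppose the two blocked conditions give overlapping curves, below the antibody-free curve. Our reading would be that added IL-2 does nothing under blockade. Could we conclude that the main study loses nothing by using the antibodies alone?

If added IL-2 contributes nothing under blockade, the two blocked curves should overlap. Their lying below the antibody-free curve would indicate that the antibodies act and that the assay can register more division, so a ceiling would not explain the agreement.

Overlap is also chemically plausible. At typical specific activities, 30 U/mL IL-2 is roughly 0.1 to 0.5 nM, against about 33 nM neutralizing antibody, so little should remain free. However, basiliximab leaves signalling through the beta and gamma receptor chains available, and bound IL-2 can act as a reversible reservoir. Any residual signal should be weak, but the pilot's only evidence that it is inconsequential over four days would be division.

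That matters because IL-2 also supports survival, which can need less signal than continued cycling. Mean division number among live cells describes only the survivors. If death falls fairly evenly across generations, a well retaining 80% of its cells and one retaining 20% can give identical dye profiles. Triplicates, unstimulated wells and further donors would not expose that difference using the same readout.

The hoped-for curves could therefore arise either because the added IL-2 is inert or because it keeps more cells alive without driving division. The antibody excess favours the first explanation, but substantial death is expected after withdrawing both stimulus and cytokine, so even modest protection could matter. Across 40 donors, losing it could leave the poorest-surviving samples with too few cells at the late times needed to establish final division number.

Overlap alone would support "no detectable change in mean division among surviving cells", which falls short of "loses nothing". The pilot should go ahead with counting beads added to each daily acquisition to give absolute live-cell numbers per well. The main study should use the antibodies alone if those numbers, as well as the division curves, agree within donors through day four.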